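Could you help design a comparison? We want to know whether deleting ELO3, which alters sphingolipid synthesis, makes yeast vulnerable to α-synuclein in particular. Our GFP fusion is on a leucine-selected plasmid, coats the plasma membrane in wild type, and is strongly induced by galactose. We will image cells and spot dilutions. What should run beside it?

Your construct introduces both a particular protein and a general load on one compartment. Unless the baseline includes that load, its effects will be misattributed. Similarly, flies carrying certain empty genetic drivers can seek red light, for reasons unknown, so ignoring them makes light-activated neurons seem attractive when they are neutral.

Your load falls on membrane trafficking, so empty vector would exaggerate specificity. In elo3Δ cells, even GFP anchored to the plasma membrane becomes punctate and slightly toxic, while soluble GFP remains diffuse.

Run GFP ending in Ste18's last nine residues, plus soluble GFP and binding-impaired A30P α-synuclein, with matched vector, promoter and abundance. Image at six hours, and expect shared mislocalization. At three days, divide mutant growth by wild-type growth for each construct. Only α-synuclein's toxicity beyond anchored GFP's might be specific.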